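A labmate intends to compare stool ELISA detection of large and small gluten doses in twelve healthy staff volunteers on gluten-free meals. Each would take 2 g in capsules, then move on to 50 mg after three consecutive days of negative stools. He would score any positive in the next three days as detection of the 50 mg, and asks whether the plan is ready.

Three negative days do not establish clearance. After 2 g, stool peptides are often intermittent and occasionally reappear around a week later, as high as after a fresh 50 mg, so his rule could overstate detection.

He should date each positive from both doses, provisionally allowing half a day to eight days for the large one and half a day to three for the small. Where the small dose's only positives fit both windows, he should write "indeterminate, possible carryover", then report its rate with those cases scored as detected and again as undetected.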